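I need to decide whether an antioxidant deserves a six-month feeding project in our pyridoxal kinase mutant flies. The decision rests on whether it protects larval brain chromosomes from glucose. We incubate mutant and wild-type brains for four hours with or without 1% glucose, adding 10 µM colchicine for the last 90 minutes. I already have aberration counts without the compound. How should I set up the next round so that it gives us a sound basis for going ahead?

Your decision depends on glucose-treated mutants, which are the brains that colchicine arrests least well. Expect roughly 40% of their mitotic cells to retain spindles, while your controls lose theirs. You may therefore be short of metaphases just where you need them. Tyrosine cuts that resistance about in half without a detectable effect on breakage, so build it into the medium.

1. Make 0.7% NaCl with 10% fetal bovine serum and 1.7 mM tyrosine (0.31 mg/mL). Tyrosine dissolves poorly, so put it into warm saline and let that cool before the serum goes in.
2. Set up both genotypes with and without glucose, each with antioxidant or vehicle. Every one of these dishes gets tyrosine from the outset.
3. Add a separate rescue dish of glucose-treated mutants with 1 mM pyridoxal phosphate. Keep it out of the other dishes. Although it improves arrest, it suppresses breakage and could hide your compound's benefit.
4. Add a dish of glucose-treated mutants without tyrosine. The evidence that tyrosine leaves breakage alone is slim and covers one allele, so check it in your stock.
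5. Incubate in 2 mL at 25°C. Bring colchicine to 10 µM at 2.5 hours, then begin hypotonic treatment and fixation at four hours.
6. Watch for anaphases, and stain parallel brains for tubulin to measure the fraction of mitotic cells with spindles. Around a fifth may still have them in the mutant glucose group.
7. Aim for 800 metaphases from at least eight brains per group, and compute 100 × aberrations / metaphases per brain. If shattering defeats counting, switch every group to the percentage of cells with aberrations.

Go ahead with feeding if the antioxidant clearly reduces the glucose-induced excess relative to its concurrent vehicle control, judged against variation among brains. Your earlier counts remain usable for estimating that variation.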